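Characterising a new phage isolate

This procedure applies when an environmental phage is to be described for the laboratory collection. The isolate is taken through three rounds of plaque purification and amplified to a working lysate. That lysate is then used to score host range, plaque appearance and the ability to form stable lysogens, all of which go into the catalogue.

1. Record results against the lysate's identifier. Counting purification rounds does not prove purity, since two unrelated phages are known to share a triple-purified soil myovirus stock. The rate in other systems has not been established.

2. Sequence that lysate and assemble every read de novo. This matters most, because unrelated phages yield separate genomes when each is covered over 100-fold.

3. Review all well-covered contigs and the reads spanning suspect regions. Keeping only the largest contig could discard the second phage.

4. Accept one phage genome without mixed bases as one phage. Confirm sparse plaques on a new host by PCR, because a rare contaminant could escape assembly.

5. If another genome or mixed bases appear, try regrowing each member from a plaque shown by PCR or sequencing to contain it alone. Use a host lacking both, so that it cannot supply either.

6. Verify the separated stocks and repeat the assays, since the mixture's behaviour need not match either member's.

7. Enter results under a phage's name only after step 4 or step 6 is satisfied. Otherwise, catalogue them as a mixture's.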